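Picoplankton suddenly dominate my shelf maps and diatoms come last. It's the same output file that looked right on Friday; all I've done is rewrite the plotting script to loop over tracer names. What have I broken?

Most likely you've mismatched names and data. If the loop takes labels from one list but reads tracers by position, any difference in order puts the wrong title on each map. Alphabetical sorting is a common culprit, and it also puts tracer 10 before tracer 2.

Pick one shelf cell and print the label, the variable actually read and its value on each pass. Compare those with values read directly from the file at the same time and depth, or with Friday's script. If the same numbers appear under different names, that's it. Fix it with one explicit dictionary linking each variable name to its label, and read by name. If the tracers are only numbered, take the mapping from that run's configuration.

If names and raw values match, check what the loop does next. A single conversion may now be applied to every group where each needs its own, such as carbon to chlorophyll, or an accumulator may not be reset, making later tracers look larger. Put the factors in the same dictionary and reset inside the loop.

If the plotted numbers are right too, look at the colour limits, since automatic scaling can make a minor group look dominant. Use a shared scale to compare groups. The model itself doesn't need rerunning.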